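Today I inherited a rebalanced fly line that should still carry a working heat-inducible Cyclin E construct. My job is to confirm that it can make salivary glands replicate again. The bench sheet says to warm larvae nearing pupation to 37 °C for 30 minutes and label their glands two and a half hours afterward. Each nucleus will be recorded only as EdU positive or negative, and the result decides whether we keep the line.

A rushed verdict could credit the construct with leftover natural replication, so I need unheated larvae of the same stage for comparison.

I also wondered about the temperature. Heating to 37 °C causes trouble when nuclei must be caught together at the start of S phase, because they enter at scattered times, probably as transcription recovers. That work needs 35 °C and dissection after 70–90 minutes. But my score is just positive or negative. I am assigning no stages, so there are none to confuse, and two to three hours allows even the slow nuclei to begin. The sheet can stand.

I will give the 30 minutes at 37 °C in a damp, vented tube, then leave the larvae on the bench for two and a half hours. Both groups of glands get 4 µM EdU in PBS for 7–10 minutes, followed by immediate fixation and detection. If nearly all heated nuclei label and few control nuclei do, we keep the line. My report will make no claim about synchrony.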